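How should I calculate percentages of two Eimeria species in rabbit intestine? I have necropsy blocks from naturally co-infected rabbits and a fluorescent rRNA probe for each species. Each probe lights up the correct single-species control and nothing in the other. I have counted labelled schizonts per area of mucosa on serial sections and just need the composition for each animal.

Most people would add the two counts and take percentages. However, probes that pass those controls can still overlook schizonts in mixed infections, and the more sensitive one then gets too much credit.

For each rabbit, stain the neighbouring section with an Eimeria-wide probe and count the same region. Compare that density, G, with your species densities, A and B. If A + B matches G as closely as replicate genus sections match each other, ordinary percentages are reasonable. If it comes up short, present A/G, B/G and an unassigned fraction, 1 − (A + B)/G. Never redistribute that remainder proportionally.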